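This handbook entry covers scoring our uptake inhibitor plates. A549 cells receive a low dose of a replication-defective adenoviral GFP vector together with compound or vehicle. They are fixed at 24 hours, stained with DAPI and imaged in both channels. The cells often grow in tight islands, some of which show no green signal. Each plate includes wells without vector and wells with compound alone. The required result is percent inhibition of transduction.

A hasty score that treated the dark islands as dead, infected syncytia would overstate transduction. That interpretation belongs to viruses that fuse and kill cells. In those infections, dying syncytia can lose GFP while still attached, so they must be found as clusters of DAPI-stained nuclei and reported alongside GFP area and cell number.

Our vector is a replication-defective adenovirus. It does not fuse these cells or go through a lytic cycle in them, so the dark islands are ordinary groups of cells without detectable expression. Use the usual GFP-positive fraction.

1. Segment nuclei in the DAPI channel and inspect the outlines in crowded islands. Each cell needs to be counted separately for the denominator to be right.
2. Set the GFP threshold using wells without vector on the same plate. These show how much signal comes from background and autofluorescence.
3. Measure GFP in each nucleus and a narrow surrounding ring, and classify the cell against that threshold. Keeping the ring narrow limits signal from bright neighbours.
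4. Divide GFP-positive cells by total cells in each well. Leave out any nuclear clustering step, because here it would only pick up crowding.
5. Calculate percent inhibition as 100 × (vehicle − treated) / (vehicle − no-vector control). Use control means from the same plate, so that differences between plates do not appear as drug effects.
6. Report nuclei per imaged area beside each result. A compound that lowers both GFP and cell number may be toxic or may be detaching cells.
7. Inspect the compound-only wells. They reveal fluorescence or cell loss caused by the compound itself.

A lower GFP-positive fraction with preserved cell number can be reported as reduced transduction. Revisit the scoring if this assay is ever used with a virus that fuses and kills its host cells.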